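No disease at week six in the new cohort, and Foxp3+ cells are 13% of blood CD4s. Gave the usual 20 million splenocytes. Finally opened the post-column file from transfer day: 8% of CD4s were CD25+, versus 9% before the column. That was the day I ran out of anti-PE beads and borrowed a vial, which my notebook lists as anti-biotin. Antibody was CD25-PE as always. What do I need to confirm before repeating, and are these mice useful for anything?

The depletion almost certainly failed because anti-biotin beads do not bind a PE-conjugated antibody. Going from 9% to 8% means you transferred essentially whole spleen, and its Tregs have engrafted and are preventing colitis, which fits the 13% Foxp3+ in blood. Your usual protocol should not need changing.

Before repeating, I would do the following:

1. Check the borrowed vial's label or ask its owner. The PE-positive cells in your post-column file already show that the antibody stained. If the vial was actually anti-PE, check its expiry and storage, the bead amount, column loading and seating in the magnet.
2. Test fresh anti-PE beads on one spare spleen, running the input, flow-through and retained fractions. CD25+ cells should fall below about 1% of CD4s in the flow-through and be enriched in the retained fraction. If anti-PE beads are unavailable, biotinylated anti-CD25 with anti-biotin beads also works, checked with a noncompeting CD25 clone.
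3. Read the post-column sample before every injection, with the cells waiting on ice. If it misses that cutoff, repeat with the correct beads and a fresh column.
4. Check whether any other preparation used the borrowed vial.

These mice are unlikely to develop useful colitis, so I would not wait for them. Exclude them from efficacy comparisons and record the cohort as a documented depletion failure.

They can still serve as a Treg-replete reference, though not as a formal control for a later run. Take them at your usual endpoint for colon weight to length, histology and mesenteric node flow, which will also reveal any subclinical inflammation. Their tissues are good for practicing lamina propria preparations or titrating your Foxp3 stain. I would not reinject them with depleted cells, because they are already reconstituted and their Tregs would probably suppress the new inoculum. Reserve fresh recipients now, as they are likely to take longer to get than the beads.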